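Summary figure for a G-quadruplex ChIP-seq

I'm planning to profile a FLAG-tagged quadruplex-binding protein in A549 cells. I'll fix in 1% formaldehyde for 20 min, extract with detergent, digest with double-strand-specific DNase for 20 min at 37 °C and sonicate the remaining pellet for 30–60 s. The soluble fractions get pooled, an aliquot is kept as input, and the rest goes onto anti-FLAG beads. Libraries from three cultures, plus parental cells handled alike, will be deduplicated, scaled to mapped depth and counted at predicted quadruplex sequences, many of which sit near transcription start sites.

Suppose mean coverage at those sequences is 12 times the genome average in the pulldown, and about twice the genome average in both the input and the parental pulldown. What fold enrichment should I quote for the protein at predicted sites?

Quote about sixfold enrichment over input, and say that it is also about sixfold over the parental pulldown.

The 12-fold figure uses the genome average as its baseline, which would be appropriate only if these sequences were represented at average levels before capture. Your input shows that they already start at twice that. This is understandable, since many lie in open promoter chromatin, which DNase and brief sonication release readily into the soluble fraction. Library preparation may contribute too, but the input captures the combined effect, so you do not need to separate the causes.

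The bias is large enough to matter, because quoting 12 would overstate the protein's enrichment by a factor of two. The beads sample whatever fragments they are offered, so the correction is a division: 12/2 = 6. The parental pulldown gives 2/2 = 1 relative to input, indicating that the beads and antibody add no appreciable preference for these sites. Both controls are showing the same starting bias, so divide only once.

Calculate the ratio for each culture against its own input and report the mean and spread of the three. Plot the pulldown, input and parental profiles together, with a legend such as: "Mean coverage at predicted quadruplex sequences was enriched approximately sixfold over matched input, with no enrichment in parental cells."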